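A hasty reader, seeing more uridine in control cells after a broader blockade of nucleoside transporters, might decide that import had increased. But mass spectrometry counts whatever uridine remains inside, including the cells' own. The blocker may simply be preventing its escape, although that explanation is untested.

The opposite mistake arises with ParB, a bacterial protein that snaps shut around DNA. Chemical trapping finds hardly any shut molecules in normal cells, even though plenty are on the chromosome, probably because they soon spring open. In each case, the size of a pool reflects its drainage as much as its supply.

Consider a worked case.

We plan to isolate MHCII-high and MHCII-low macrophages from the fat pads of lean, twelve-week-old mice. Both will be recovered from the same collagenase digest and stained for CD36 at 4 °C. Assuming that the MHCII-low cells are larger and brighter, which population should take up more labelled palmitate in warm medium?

The prediction rests on a single pool, the receptor on the outer membrane. Like trapped uridine, it could be large because little leaves. Like shut ParB, it could be small because each visit is short. The dim population might therefore be dismissed while doing more of the work.

Naive mouse peritoneum supplies the warning. Its MHCII+CD206+ macrophages are smaller and dimmer for CD36 than F4/80-high residents, yet take up more BODIPY C16. Surface CD36 rises on MHCII-high cells within 20 minutes at 37 °C, which suggests trafficking without proving it responsible. Whether adipose cells behave similarly needs testing, so neither brightness nor size justifies a forecast.

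Make a provisional prediction from intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts, which track the peritoneal ranking. Then incubate cells with 5 µM BODIPY C16 and 0.5 mM BSA for 20 minutes at 37 °C, wash twice cold, and compare populations within each animal.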